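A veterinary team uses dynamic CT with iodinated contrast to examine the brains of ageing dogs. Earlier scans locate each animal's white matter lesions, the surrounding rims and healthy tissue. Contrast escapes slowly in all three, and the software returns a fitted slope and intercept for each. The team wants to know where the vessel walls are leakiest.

**Why is ranking the slopes insufficient?**

A Patlak slope combines permeability with vessel surface, so extra wall also steepens it.

**What should the team report?**

It should give the intercept, plasma volume (vp), and regional contrasts from repeated-measures models with and without vp. Labs find conflicting directions for lesion and rim vp, so it should check its own.

**Does a difference that adjustment erases exclude leakier walls?**

No, because vp does not measure surface. Fewer, wider lesion vessels hold more plasma per unit surface, so adjustment can hide increased permeability.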